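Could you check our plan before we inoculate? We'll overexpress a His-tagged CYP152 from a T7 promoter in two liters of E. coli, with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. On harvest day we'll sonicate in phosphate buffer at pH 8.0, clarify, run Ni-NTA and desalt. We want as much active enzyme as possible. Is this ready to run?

You are relying on the cells to fit a cofactor into a protein that they make in great excess. Supplying a cofactor doesn't ensure that it gets in, and an affinity tag recovers empty molecules along with complete ones.

Here the cofactor is heme. Even with all your supplements, 45-60% of a CYP152 can remain apoprotein, for unknown reasons. Much of that can still bind heme after lysis, so going straight to the column would forfeit usable enzyme.

Allow one more day. Clear nucleic acids from the lysate with 0.1% polyethylenimine, spin, and measure total protein. Add 0.02 mg hemin per mg of protein and incubate for 16 hours, preferably at 4 °C in the dark. Spin again, then run your two columns, which also remove excess hemin. The evidence is limited to a couple of enzymes, but expect about 75% occupancy and roughly 1.5 times as much holoenzyme.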